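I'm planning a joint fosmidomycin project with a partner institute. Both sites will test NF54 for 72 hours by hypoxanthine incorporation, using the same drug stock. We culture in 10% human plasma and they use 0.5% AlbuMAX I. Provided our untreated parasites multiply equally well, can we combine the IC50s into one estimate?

Matching untreated growth is the customary way to show that media are equivalent, but it misses lipid salvage, which parasites can do without until fosmidomycin is present. Under the drug, 10% plasma supplies enough lipid that removing it makes NF54 about three times as sensitive. AlbuMAX is no zero point either, since the prenol kinase protects parasites there too.

Ship one plasma lot to both sites and use it at 10% for all shared measurements.

Have one site gauge that lot's contribution. Extract 20 mL with solvent, dialyze overnight in 5 L of 0.9% saline, and make a 10% medium containing 30 µM each of palmitate and oleate plus 6 µM cholesterol. Test it alongside the whole plasma in three 72-hour runs, keeping red cells and readout common and including untreated wells for both. If its IC50 is reproducibly lower despite similar growth, present that as a separate value, without claiming it excludes salvage.

Combine only the results from the common whole-plasma medium, and give any AlbuMAX results their own row.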